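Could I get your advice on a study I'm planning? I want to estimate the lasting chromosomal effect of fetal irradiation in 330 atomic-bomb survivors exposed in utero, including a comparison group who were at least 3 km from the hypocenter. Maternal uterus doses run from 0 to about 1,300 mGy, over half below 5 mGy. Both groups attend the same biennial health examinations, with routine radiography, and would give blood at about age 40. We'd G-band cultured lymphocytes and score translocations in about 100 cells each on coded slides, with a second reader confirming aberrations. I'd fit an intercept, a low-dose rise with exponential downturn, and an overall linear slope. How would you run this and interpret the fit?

Let's imagine our fit misleads us although the coded readings agree, and work backwards. Could medical X-rays be responsible? At roughly a few translocations per 100 cells per gray, an extra 20 mGy adds under 0.1 per 100 cells, against a background near one. We'd need a difference of 100 mGy or more, tracking bomb dose, to create an appreciable hump. With shared examinations, that's unlikely.

Further back, our readers could correctly score several descendants of one damaged cell. A clone could lift a sparsely populated dose group, but G-banding lets us recognise identical rearrangements and count them once.

Further back still, we only see lineages that survived forty years. Damaged fetal blood precursors can be eliminated or outgrown, which could greatly flatten the slope. That limits any inference about initial damage, but persistence is what we're measuring.

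So we'd run it as planned, using overdispersed binomial regression, adjusting for smoking and recording radiotherapy. We'd read the intercept as background, the hump as compatible with a sensitive population lost at higher doses, and the slope as the remaining persistent excess. We'd check that the hump improves on a straight line. The slope will probably be far shallower than after adult exposure, and that conclusion applies to lymphocytes, without showing that other tissues escaped damage.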